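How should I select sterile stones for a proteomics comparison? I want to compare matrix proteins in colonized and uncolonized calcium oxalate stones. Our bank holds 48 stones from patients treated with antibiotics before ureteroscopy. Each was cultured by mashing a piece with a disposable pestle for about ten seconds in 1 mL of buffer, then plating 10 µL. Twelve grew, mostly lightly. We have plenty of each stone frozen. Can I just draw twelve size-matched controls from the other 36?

Reculture before choosing, because some of those 36 may belong in your colonized group. You plated a hundredth of each suspension, and your lightly growing positives show that you are working near the detection floor. Ten seconds with a pestle leaves chunks that probably still hold organisms. Freeing slightly fewer cells can turn three colonies into none, and colonized controls would blur the protein differences you want to find.

Reserve material for proteomics, then weigh another piece of each stone into a reinforced tube containing metal beads and 1 mL of sterile buffer. Give it a single 15-second bead-beating run at roughly 8,000 rpm. So short a run seems to cost less in viability than it gains in release. Culture 10 µL each on blood and MacConkey agar at 37°C in 5% carbon dioxide for two to three days, alongside blanks. Identify even lone colonies and compare them with the patient's urine isolates.

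Expect a few stones to switch groups, though the evidence for that number is thin. Draw controls from those negative both times, and label them "culture-negative," since these conditions miss anaerobes and some fastidious organisms.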